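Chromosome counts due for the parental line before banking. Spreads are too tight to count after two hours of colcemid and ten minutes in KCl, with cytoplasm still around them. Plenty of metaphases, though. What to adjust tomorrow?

Lengthen the hypotonic step first, since tight spreads with surrounding cytoplasm usually mean too little swelling. Split tomorrow's harvest and try 20 and 30 minutes in 75 mM KCl, prewarmed and held at 37 °C. Use 8 to 10 mL per tube, removing the medium thoroughly and loosening the pellet beforehand. Keep the colcemid as it is, since you have plenty of metaphases.

Add about 1 mL of fresh 3:1 methanol to acetic acid before spinning at 200 g for eight minutes. Resuspend gently, add fixative dropwise, and change it three times, because incomplete fixation also leaves cytoplasm behind.

The other likely cause is drying too fast. Drop a faintly milky suspension onto a clean slide at around 50% humidity, or over damp paper towels, and check it under phase contrast before making more. If both tubes still give tight spreads, pass the slide briefly through steam and add another drop of fixative as the surface turns grainy. For stubborn cytoplasm, try 2:1 fixative. If chromosomes scatter, shorten the swelling, as broken cells give falsely low counts.

If you still have today's fixed pellet, try two fresh fixative washes and humid drying now, which may save you the harvest. Count at least 20 intact spreads, or 50 if the number varies.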